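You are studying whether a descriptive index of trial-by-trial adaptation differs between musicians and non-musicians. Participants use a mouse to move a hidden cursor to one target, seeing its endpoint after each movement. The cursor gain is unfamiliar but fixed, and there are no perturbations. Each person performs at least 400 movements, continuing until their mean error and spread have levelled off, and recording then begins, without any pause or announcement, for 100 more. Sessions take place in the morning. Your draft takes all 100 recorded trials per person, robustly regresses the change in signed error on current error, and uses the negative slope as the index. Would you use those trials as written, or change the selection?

Your main selection concern would be leftover learning of the gain, because a drifting mean makes neighbouring errors resemble each other and changes the slope. That learning usually takes tens of movements, whereas you allow at least 400 and also require the mean and spread to settle. Little drift should remain. Since recording starts without a pause or announcement, there is also no reason for the first recorded trials to contain a warm-up effect.

Your stopping rule could end practice on a luckily quiet stretch, but the recorded trials are fresh data, and any carryover should last only a few movements out of 100. Musicians might settle sooner, yet both groups are measured at their own plateau. Fatigue is unlikely to change much over a few more minutes of mouse movements, and robust regression limits the influence of occasional slips.

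Then consider precision. Your 100 trials give 99 successive pairs, with a standard error on the slope of roughly 0.1 per person. The short-series bias is around 0.01 to 0.02 and should be similar between groups. Discarding half the trials would increase the uncertainty by about 40 percent with no identifiable gain, while selecting trials by error size could distort the very relationship you are fitting.

The largest contribution to the slope is arithmetic. Current error appears on both sides of the regression, so your index is approximately one minus the correlation between successive errors. Independent errors would give a value near one even without correction, and groups with different motor noise could differ on it. That would matter if you were estimating a pure learning rate, but you want a descriptive index, and no other choice of trials would remove the dependence.

Use all 100 recorded trials as written. I am confident that the selection suits your descriptive comparison, because the run-in has already excluded the initial learning that would justify trimming.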